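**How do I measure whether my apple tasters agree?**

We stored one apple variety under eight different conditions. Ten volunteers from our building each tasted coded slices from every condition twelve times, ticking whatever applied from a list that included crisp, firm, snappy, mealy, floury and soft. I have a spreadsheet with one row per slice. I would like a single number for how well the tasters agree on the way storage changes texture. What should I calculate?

**Best answer**

Work out how far apart the storage conditions are for each taster, then correlate those distances between tasters.

Correlating word frequencies can badly understate agreement. One volunteer may go from "crisp" to "mealy" exactly where another goes from "snappy" to "floury." Subtracting each word's average won't help, because their changes still sit in different columns.

For each taster, make a condition-by-word table of the proportion of slices ticked. Run a centered, unstandardized principal component analysis on it, keeping components that cover 95% of the variance. Take Euclidean distances between the conditions' scores. Eight conditions give 28 unique distances, leaving out the diagonal zeros, which would inflate agreement.

Your number is the mean Pearson correlation of these lists over all 45 pairs of tasters. Jackknife tasters for a confidence interval, and report the word correlation alongside as a measure of shared vocabulary.

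If the apples split into obviously fresh and obviously tired groups, recalculate within each, since that division alone can produce high agreement.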